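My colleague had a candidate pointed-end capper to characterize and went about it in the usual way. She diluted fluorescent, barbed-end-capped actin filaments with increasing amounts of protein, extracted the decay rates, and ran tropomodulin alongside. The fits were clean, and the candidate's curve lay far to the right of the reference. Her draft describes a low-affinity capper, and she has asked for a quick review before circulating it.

Titrate both proteins in an elongation assay, beginning at a few nanomolar, before assigning any rank. The draft establishes only that the candidate is poor at keeping subunits on the filament. A capper can keep new subunits off at a hundredth of that dose or less, so this one might equal or surpass tropomodulin against growth.

She should preincubate each dose with seeds made of 0.8 µM F-actin and 8 nM capping protein, then supply 2 µM monomers, 8% pyrene-labeled, in polymerization buffer. Initial slopes divided by the capper-free slope are fitted to r = 1 − A·c/(K + c), with c the dose, A the maximal inhibition and K the midpoint. Reusing her existing dilution series could saturate every sample and hide K entirely.

The revision should give both comparisons, labeling the existing value a half-maximal inhibitory concentration and the new one an apparent dissociation constant. Such splits are documented for just one family in vitro, so her ranking may survive. Any claim about true affinity needs direct binding measurements.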